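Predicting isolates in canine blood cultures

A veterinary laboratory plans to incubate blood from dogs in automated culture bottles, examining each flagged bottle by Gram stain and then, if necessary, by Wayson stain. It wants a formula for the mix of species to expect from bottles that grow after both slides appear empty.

An isolate joins this group by escaping Gram and then escaping Wayson. For each species, multiply its isolate count by the fraction Gram misses, then by the fraction of those Wayson also misses. Divide by the sum across species to get its share.

Unequal miss rates can overturn the ordinary ranking. In adult human BACTEC cultures, they make yeasts, overwhelmingly Candida albicans, about half the missed isolates. The canine mix needs checking, so obtain both fractions from your own records. Start by subculturing and reincubating these bottles with yeast in mind.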